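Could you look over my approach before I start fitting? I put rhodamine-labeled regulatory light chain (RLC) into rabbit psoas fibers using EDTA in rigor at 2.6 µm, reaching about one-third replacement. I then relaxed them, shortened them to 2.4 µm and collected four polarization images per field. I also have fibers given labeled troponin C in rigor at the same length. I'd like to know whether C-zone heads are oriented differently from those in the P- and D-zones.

The telling detail is that you exchanged in rigor at 2.6 µm, because that geometry set the labeling, whatever length you imaged at. Half that length minus a 1.1 µm thin filament leaves about 0.2 µm clear on either side of the M-line. Expect extra RLC in the P-zone and extra troponin C in the I-band. Strained heads might release RLC more easily, but ease of entry outside overlap apparently wins. An evenly labeled model would miss that central excess.

Measure your point spread function (PSF), then fit summed, polarization-corrected intensity with one blurred density ρ per zone, setting nonspecific binding initially to 10%. Experience varies between labs, so see whether equal densities do just as well.

Answer your C-zone question with P2 = (3⟨cos²θ⟩ − 1)/2, the brightness-normalized measure of the probe's axial angle θ. Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where convolution (⊗) accounts for P-zone light spilling into the C-zone. Refit with equal densities to gauge sensitivity, and make sure relaxed troponin C gives level P2 across its bright and dim bands.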